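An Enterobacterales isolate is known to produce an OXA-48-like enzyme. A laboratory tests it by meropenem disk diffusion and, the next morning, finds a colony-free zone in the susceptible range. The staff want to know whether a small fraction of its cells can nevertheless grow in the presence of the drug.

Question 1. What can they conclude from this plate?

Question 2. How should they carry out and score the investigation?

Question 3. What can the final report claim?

Answer 1. Cells that survive inside a meropenem zone can remain invisible at 20 hours and form colonies by 40. The result is therefore undetermined. A large diameter describes the bulk of the population and does not justify a negative call.

Answer 2. They should follow the same plates through two readings.

First, they inoculate Mueller–Hinton plates with the isolate and with a susceptible control. Each receives a 10 µg meropenem disk and, ideally, one combining 10 µg meropenem with 5 µg avibactam.

After 18–20 hours at 37 °C, they measure the zones, count inner colonies and take photographs. These are the only diameters used to assign susceptibility.

They then reincubate all plates to a total of 40 hours and check against the photographs for even a few new colonies. A control zone that remains clear weighs against drug decay as the sole cause. Growth there means starting again.

Next, they compare the two disks. Colonies confined to the plain meropenem zone suggest reliance on an avibactam-sensitive enzyme, even if the diameters are nearly equal. This reasoning does not extend to metallo-beta-lactamases, which avibactam does not inhibit.

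Finally, they score discrete colonies of the same species at either time as positive, and a zone still clear at 40 hours as screen-negative.

Answer 3. It can give a screening result, the incubation time and when colonies appeared. Carbapenemase status belongs on its own line, because producers may stay clear and nonproducers may form colonies. A negative can miss cells rarer than roughly one in 100,000 and does not predict successful treatment. The timing rests on little evidence, and local enzymatic breakdown of meropenem may assist late growth. A firm claim needs population analysis profiling and a comparison of colony and parent minimum inhibitory concentrations, done before resistance can fade on drug-free medium.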